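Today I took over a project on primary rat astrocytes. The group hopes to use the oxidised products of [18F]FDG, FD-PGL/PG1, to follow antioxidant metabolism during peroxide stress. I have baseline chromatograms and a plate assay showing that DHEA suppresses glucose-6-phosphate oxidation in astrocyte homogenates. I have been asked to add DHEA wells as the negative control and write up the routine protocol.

These peaks arise when cells import FDG, phosphorylate it and oxidise some of the resulting FDG-6-phosphate. Their size therefore reflects supply, oxidation and removal of a fluorinated compound. Our plate assay measured none of those, so I can't assume DHEA wells will read low. DHEA can actually boost uptake and FD-PGL/PG1, and switching to G6PDi-1 may do the same. Yet G6PD knockdown can lower the product while H6PD knockdown has almost no effect.

That pattern comes from limited work in cancer cells, and not every laboratory sees the same thing. I must find out what astrocytes do.

First I'll give homogenates either glucose-6-phosphate or FDG-6-phosphate at 30 mM, with 0.6 mM NADP+, and read 340 nm with and without DHEA. Then I'll deplete each enzyme in its own set of cultures, immunoblot both at around three days, and label for an hour in physiological glucose beside control and DHEA wells. A knockdown that lowers the peak becomes my negative control. If DHEA raises it, I won't record that as increased antioxidant flux.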